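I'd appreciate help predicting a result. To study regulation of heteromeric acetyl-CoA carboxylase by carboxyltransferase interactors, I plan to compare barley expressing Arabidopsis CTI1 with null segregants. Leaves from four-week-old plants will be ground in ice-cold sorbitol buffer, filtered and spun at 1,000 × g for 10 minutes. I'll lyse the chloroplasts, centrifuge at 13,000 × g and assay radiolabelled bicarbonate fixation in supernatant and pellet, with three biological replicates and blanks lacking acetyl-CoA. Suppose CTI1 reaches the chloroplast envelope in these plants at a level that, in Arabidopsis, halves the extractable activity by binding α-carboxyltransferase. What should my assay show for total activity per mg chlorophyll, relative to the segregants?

The assay counts acid-stable label formed from bicarbonate in the presence of acetyl-CoA, whichever form of acetyl-CoA carboxylase makes it. The first question is therefore which enzyme enters the preparation.

In Arabidopsis, the plastid enzyme is mainly heteromeric, with a separate α-carboxyltransferase subunit that CTI1 binds. Homomeric enzyme carried over from the cytosol would be a minor contaminant, since most stays in the first supernatant. Barley, however, is a grass. Grasses have lost the heteromeric enzyme and instead import a large, nuclear-encoded homomeric carboxylase into their plastids. Homomeric enzyme thus accounts for essentially all the activity, however pure the chloroplasts are.

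CTI1 can reach the barley envelope, but it will find no α-carboxyltransferase subunit there. The homomeric enzyme does have a carboxyltransferase domain, but it is so divergent in sequence and organisation that comparable inhibition is unlikely.

Chloroplasts broken during grinding will lose soluble enzyme while their chlorophyll can still pellet. This lowers activity per mg chlorophyll, but should do so similarly in both genotypes. After lysis, most of the retained activity should be in the 13,000 × g supernatant, with little in the pellet and no CTI1-dependent shift between them.

Total activity per mg chlorophyll should therefore be about 100% of the segregant value, with no halving. That result would say nothing about regulation of the heteromeric enzyme. Sensitivity to a grass-selective inhibitor such as haloxyfop would confirm the source of the activity, and the intended experiment needs a host such as Arabidopsis, pea or tobacco.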